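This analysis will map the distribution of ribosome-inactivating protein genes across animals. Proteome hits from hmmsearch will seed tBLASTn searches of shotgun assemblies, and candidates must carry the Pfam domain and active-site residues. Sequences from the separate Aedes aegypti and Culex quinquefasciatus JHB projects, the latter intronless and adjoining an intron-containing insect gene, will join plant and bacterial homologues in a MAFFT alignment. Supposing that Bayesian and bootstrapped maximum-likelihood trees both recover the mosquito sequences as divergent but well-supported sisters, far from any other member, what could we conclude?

My first question is whether these sequences really belong to mosquitoes, since shotgun assemblies can include microbial or dietary DNA. Contamination would require two separate projects to pick up related versions of an otherwise unknown gene, plus a misassembly joining one to an insect gene. Ordinary plant or bacterial contaminants should also fall near their sources in the tree. Against those coincidences, one inherited gene is much simpler. Lacking introns counts for little, as many real insect genes do too.

Next I wonder about saturation and long-branch attraction. The domain offers roughly 250 residues. Aedes and Culex separated very roughly 100 to 200 million years ago, which should leave recognisable similarity, whereas plants and animals separated over a billion years ago, enough for variable sites to change repeatedly. Both tree methods could share a bias, but I'd expect it mainly to affect the deep attachment. A supported pair from related insects, joined by a long shared stem, is much less suspect.

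I would conclude that these are very probably genuine mosquito RIP-family genes with a common origin, most simply in an ancestor of Aedes and Culex. The Culex gene has the stronger direct evidence because of its neighbour. Their isolation is compatible with an old horizontal acquisition, but this tree neither identifies a donor nor excludes ancient inheritance followed by many losses. The conserved active-site residues suggest retained function without demonstrating expression or activity.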